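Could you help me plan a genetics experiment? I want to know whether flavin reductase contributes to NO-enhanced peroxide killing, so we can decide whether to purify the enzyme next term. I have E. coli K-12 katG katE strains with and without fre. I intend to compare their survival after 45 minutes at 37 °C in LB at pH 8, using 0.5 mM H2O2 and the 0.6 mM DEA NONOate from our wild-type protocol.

Make the main comparison at about 0.06 mM donor. At 0.6 mM, your fre-positive strain will probably show little sensitization, leaving nothing for the deletion to remove. You could wrongly abandon the enzyme. The respiratory block that promotes iron reduction is complete at low NO. Higher doses help in wild type by inhibiting catalase, but in your strains they mainly add protection.

1. In the katG katE strain, combine 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2.
2. Convert counts to surviving fractions and compute I = log10[S(both)/(S(donor) × S(H2O2))].
3. Choose a pair with reliably negative I, probably 0.06–0.15 mM donor with 0.5 mM peroxide.
4. Compare both strains there, using fresh independent cultures and each strain's own single-agent controls.
5. If deleting fre moves I close to zero, confirm by complementation and proceed to purification.

These concentrations rest on one strain background and medium, and your vessels may lose NO differently. Check that the low dose stops oxygen consumption in your setup.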